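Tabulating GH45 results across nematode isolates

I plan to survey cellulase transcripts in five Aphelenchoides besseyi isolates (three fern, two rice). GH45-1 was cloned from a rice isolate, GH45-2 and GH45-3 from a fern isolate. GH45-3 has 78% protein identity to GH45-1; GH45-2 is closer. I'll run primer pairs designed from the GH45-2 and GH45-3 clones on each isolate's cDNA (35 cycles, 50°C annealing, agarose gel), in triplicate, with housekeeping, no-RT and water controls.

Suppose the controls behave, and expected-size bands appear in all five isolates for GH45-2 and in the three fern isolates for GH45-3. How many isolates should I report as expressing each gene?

Let's put the possible templates side by side. The rice isolates may well express GH45-1, since it was cloned from one, and GH45-2 shares more than 78% protein identity with it. If we guess roughly 80–95% nucleotide identity, a 20-base primer would meet about one to four mismatches, and possibly none in a conserved stretch. Nothing in the plan says the primers were placed where the genes differ. At 50°C, perhaps 5–10 degrees below a typical primer's melting temperature, a few internal mismatches are readily tolerated.

Now we can ask whether poorer priming would show on the gel. Mismatches mainly cost us in the first copying steps, because the products then carry perfect primer sites. Even a hundredfold to thousandfold handicap means only about seven to ten extra cycles. If a reasonably abundant transcript gives a band by roughly cycle 25, its relative can give one by 35, while the true target sits at plateau. Both products would probably be the same size, and the housekeeping, no-RT and water controls would all still behave.

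Could the same thing affect GH45-3? It is more distant, and its primers give nothing in the rice isolates, which argues that they do not pick up GH45-1. They could still amplify GH45-2 in the fern isolates, but greater divergence makes that a smaller concern.

So we can provisionally report GH45-3 in three isolates, but we should not report GH45-2 in five. The likeliest reading is GH45-2 in the three fern isolates, with the two rice bands coming from GH45-1, although only the source isolate has sequence support so far. For now, we tabulate "GH45-1/2-type amplicon in five, gene identity unresolved". To settle the count, we sequence the products from every isolate across distinguishing positions, cloning any mixed ones, and test both primer pairs against all three clones. If they cross-react, we redesign them with their 3′ ends on gene-specific bases.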